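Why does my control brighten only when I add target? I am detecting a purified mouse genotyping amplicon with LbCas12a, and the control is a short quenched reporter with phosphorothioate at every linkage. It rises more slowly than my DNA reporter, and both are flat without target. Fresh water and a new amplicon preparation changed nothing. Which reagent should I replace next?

Swapping reagents is the usual response, but it assumes that your control cannot be cut. Activated LbCas12a cleaves fully phosphorothioate reporters, and fully 2′-O-methyl ones too, which explains the dependence on target.

Replace the control with one containing locked nucleic acid (LNA) at every nucleotide. Using fewer LNAs just slows or relocates the cuts. Not every lab sees the same protection, so verify yours with plenty of target and an extended incubation. It should match its no-target baseline and remain full length on a urea gel while plain DNA is digested.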